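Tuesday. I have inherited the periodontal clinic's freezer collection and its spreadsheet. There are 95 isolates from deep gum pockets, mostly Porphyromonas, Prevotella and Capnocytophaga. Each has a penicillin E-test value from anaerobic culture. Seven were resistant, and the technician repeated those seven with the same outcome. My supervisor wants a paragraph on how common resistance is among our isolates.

What stands out is that only the resistant isolates got a second look. With fastidious organisms like these, penicillin strips tend to err toward low MICs, so the mistakes I should expect are among the other 88. Repeating the seven could never have found them. Roughly half the resistance might be hidden, although the evidence is too slight for me to use that as a multiplier.

More strips would share the bias, so I need agar dilution. I can afford the seven plus 45 drawn at random from the 88. I will pour doubling concentrations across the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K, then spot about 100,000 colony-forming units each. Reference strains and drug-free controls go in too. I will read at 48 hours anaerobically and keep the breakpoint unchanged.

My estimate will be p + (1 − p)q. Here p is however many of the seven are confirmed, divided by 95, and q is the resistant fraction of the 45. Until then, I will tell my supervisor that 7% is probably too low.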